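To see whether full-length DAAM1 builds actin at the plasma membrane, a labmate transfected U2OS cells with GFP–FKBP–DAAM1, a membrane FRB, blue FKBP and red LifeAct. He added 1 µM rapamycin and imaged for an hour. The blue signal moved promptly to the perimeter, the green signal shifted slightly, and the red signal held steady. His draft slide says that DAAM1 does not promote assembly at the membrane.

The slide goes beyond the data. Blue FKBP moved while most DAAM1 stayed behind, which points to working dimerization and a formin trapped on actin. He needs to depolymerize that actin temporarily so the anchor can catch DAAM1.

After baseline frames, he should treat a fresh dish with 500 nM latrunculin A and 1 µM rapamycin, imaging at intervals of a minute or less. His cue for washing is the appearance of micron-sized actin nodes together with a green outline, at around 15–20 minutes. He then has about three minutes for three changes of warm medium containing only the 1 µM rapamycin. Acquisition must resume immediately in the last change, or he will miss early regrowth.

A parallel dish should receive the pulse and washes without rapamycin and should rebuild its cytoplasmic network. Over tens of minutes, successful relocation should instead brighten edge actin and deplete the center. That would support promotion of assembly during recovery. Claiming that DAAM1 itself polymerizes the actin needs further tests, such as recruiting an assembly-defective mutant.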